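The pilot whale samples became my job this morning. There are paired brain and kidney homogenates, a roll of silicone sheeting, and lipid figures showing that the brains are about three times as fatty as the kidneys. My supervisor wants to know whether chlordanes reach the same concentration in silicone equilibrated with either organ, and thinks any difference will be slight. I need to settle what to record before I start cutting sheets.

Absorbed lipid will add chlordanes to my extracts. I would have guessed that brain contributes more, but uptake doesn't follow fat content, and kidney may give double. Assuming equal uptake could thus favour kidney by about 7%, enough to matter here.

That doubling is uncertain, so I'll weigh replicate sheets individually on the microbalance, clean and dry, before and after exposure. Each sheet's fractional gain, f, goes into its own concentration, C = A / [m(1 + Kf)], using blank-corrected amount A, initial mass m and the compound's lipid/silicone partition coefficient K (fallback 23).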